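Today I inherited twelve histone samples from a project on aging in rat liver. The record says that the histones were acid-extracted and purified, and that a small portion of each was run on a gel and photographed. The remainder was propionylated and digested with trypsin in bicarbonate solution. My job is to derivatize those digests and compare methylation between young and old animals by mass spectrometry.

I would use 5% phenyl isocyanate for 90 minutes if these peptides had been extracted from gel, since the ordinary recipe leaves such material partly unlabeled. Here, only the photographed portions entered a gel. My tubes hold clean solution digests, for which stronger conditions have no demonstrated need. I will therefore work in the fume hood as usual, adding 3 µl of fresh 1% (v/v) reagent in acetonitrile to 10 µl of peptides buffered at pH 8.5. After 60 minutes at 37 °C, I will acidify, dilute, and desalt them.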